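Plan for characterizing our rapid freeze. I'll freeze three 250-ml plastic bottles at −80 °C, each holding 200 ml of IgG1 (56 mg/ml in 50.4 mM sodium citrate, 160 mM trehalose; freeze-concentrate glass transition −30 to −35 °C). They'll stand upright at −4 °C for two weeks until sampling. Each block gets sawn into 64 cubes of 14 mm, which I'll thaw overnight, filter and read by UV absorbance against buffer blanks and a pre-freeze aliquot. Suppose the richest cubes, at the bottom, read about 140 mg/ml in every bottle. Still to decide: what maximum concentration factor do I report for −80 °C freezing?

The obvious figure is 140/56, or 2.5-fold, and agreement across three bottles makes it look solid. It describes freezing only if the protein stays put between freezing and sawing, though.

Could it move during the hold? At −4 °C the blocks are about 30 °C above the glass transition and only a few degrees below their melting point. The formulation is roughly 0.3 osmolal, while liquid in equilibrium with ice at −4 °C is about 2 osmolal. Ice will therefore melt back until very roughly a fifth of each block is liquid. That concentrate is viscous, but it is much denser than ice and sits in connected channels that widen as the crystals coarsen. Two weeks upright is enough for it to drain appreciably, enriching the bottom, exactly where the richest cubes are.

Freezing can enrich the bottom too, and these readings cannot separate the two contributions. All three bottles share the hold, so their agreement doesn't help, and neither do the blanks or the pre-freeze aliquot.

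I'll need to keep new bottles at −80 °C until sampling and saw them promptly with chilled tools, keeping the blocks below about −40 °C. A parallel set held at −4 °C would measure the storage effect.

I can't report a factor for −80 °C freezing from the current plan. The 2.5-fold value describes freezing plus two weeks at −4 °C, and the value for freezing alone is probably lower.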